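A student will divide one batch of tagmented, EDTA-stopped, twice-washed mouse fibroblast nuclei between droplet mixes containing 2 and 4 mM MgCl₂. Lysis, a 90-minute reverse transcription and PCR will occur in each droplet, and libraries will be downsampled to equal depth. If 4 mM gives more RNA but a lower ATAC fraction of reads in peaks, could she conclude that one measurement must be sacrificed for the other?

The usual worry, unequal nuclear quality, is excluded because both arms come from one batch. More telling is the long hold after a treatment assumed to preserve the sample, since anything incompletely stabilised can go on changing. Metronidazole residues in eggs dwindle even under refrigeration, by an unknown mechanism, so the assay partly reflects storage.

Here the hold is inside the droplet, where surviving Tn5 probably regains activity and free adapters prime unwanted products. Background rises, and she would mistake a suppressible side reaction for an inherent limit.

She can keep the RNA benefit of 4 mM and regain nearly the peak fraction of 2 mM. She should add a 4 mM arm containing 1 µM decoy duplex that her primers cannot amplify and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Both concentrations are final, and both additives belong in the master mix before encapsulation.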